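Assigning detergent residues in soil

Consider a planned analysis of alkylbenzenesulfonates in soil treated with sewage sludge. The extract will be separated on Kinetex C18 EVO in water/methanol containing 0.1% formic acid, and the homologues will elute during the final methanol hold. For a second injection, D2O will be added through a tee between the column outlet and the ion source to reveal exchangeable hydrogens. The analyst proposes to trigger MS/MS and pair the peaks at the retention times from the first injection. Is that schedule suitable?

The schedule is suitable, because retention depends on the liquid that passes through the column. In both injections, that liquid is ordinary water/methanol. The D2O meets the analytes only after their separation is complete, so it can exchange their labile hydrogens but cannot alter how long the column holds them.

A different arrangement calls for more care. When D2O and MeOD are themselves the eluents on this column, alkylbenzenesulfonates and similar long-tailed anionic surfactants can move from the hold to near the end of the gradient, becoming sharper and eluting up to roughly 10 min earlier. In that arrangement, one checks a surfactant standard in both eluents and tries opening the late windows before the gradient finishes. Addition through a tee never exposes the column to those solvents, so the concern does not apply, whatever its cause.

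In negative mode, the homologues will also keep their normal m/z, since each has one exchangeable hydrogen and loses it on ionization. The analyst should schedule MS/MS and pair the peaks at the normal retention times, as proposed.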